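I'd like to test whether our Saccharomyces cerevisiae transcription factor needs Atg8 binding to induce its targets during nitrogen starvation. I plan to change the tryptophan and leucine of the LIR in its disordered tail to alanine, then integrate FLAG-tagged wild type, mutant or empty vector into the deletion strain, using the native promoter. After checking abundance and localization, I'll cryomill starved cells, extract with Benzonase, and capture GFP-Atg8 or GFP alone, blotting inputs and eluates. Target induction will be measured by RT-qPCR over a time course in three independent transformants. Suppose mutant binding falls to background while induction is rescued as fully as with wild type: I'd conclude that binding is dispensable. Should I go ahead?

Replacing the two core LIR residues is standard for autophagy receptors, where the motif usually has one job. In a transcription factor's disordered tail, a tryptophan and leucine may also belong to an activation domain that contacts Mediator or other coactivators. Lost induction would therefore be ambiguous. However, the outcome you propose to interpret is full rescue, which would show that the substitutions had spared enough activation function. That concern does not undermine your conclusion.

Rescue could mislead if excess protein compensated for a defect, or if the targets did not need this factor. Integration under the native promoter and your abundance and localization checks address the first possibility, while the empty vector addresses the second. The time course should also catch a delay that a single endpoint would hide.

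On the binding side, nitrogen starvation sends GFP-Atg8 to the vacuole and releases free GFP, reducing the intact bait. That should affect both strains similarly, and a fall to background presupposes clear wild-type capture above GFP alone. Benzonase makes bridging through nucleic acids unlikely, and the inputs would reveal degradation of the mutant during extraction.

A weak contact could survive in cells yet wash away during capture. No pulldown fully excludes that, but you are removing both residues that anchor a canonical LIR, and nothing here points to a second site. Losing detectable binding with no change in the size or timing of induction would be hard to reconcile with an important requirement. Deleting ATG8 would not settle this cleanly, since losing autophagy changes the starvation response itself.

Go ahead as planned. Given the result you describe, I would be fairly confident that the LIR-dependent binding is dispensable for inducing these targets under these conditions, with only a small risk that undetected binding suffices.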